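An electrophysiologist would assume that a fluorescent tag leaves a light-driven ion pump working. Yet a tag joined directly to one pump's tail can abolish its current in frog eggs, possibly by obstructing it or hindering its delivery to the surface.

Chemists likewise build capture tags into probes that crosslink to a drug's RNA targets. The probe can then collect enough unrelated RNA to hide the target, probably because the tag or linker sticks. Attachments can both remove interactions and add them.

**Exercise.**

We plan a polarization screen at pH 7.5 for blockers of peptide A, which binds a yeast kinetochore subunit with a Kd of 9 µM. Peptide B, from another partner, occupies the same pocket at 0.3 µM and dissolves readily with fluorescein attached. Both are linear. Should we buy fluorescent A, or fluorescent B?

**Solution.** Either choice trusts a modified molecule, whose added bulk or greasiness may change its contacts. Fluorescent A is the untested construct: it could lose binding, as the pump loses current, or turn sticky, like the probe, and precipitate. Even unharmed, it would be only a tenth bound at 1 µM protein, giving little signal in which to find hits.

Unlike the pump researcher, we can move the label to another molecule, because any ligand of the pocket reports its occupancy. Buy fluorescent B and plain A. Measure B's Kd, then set protein to that value plus half the tracer concentration. Titrate A to about 180 µM as the displacement control, looking for a sigmoidal fall.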